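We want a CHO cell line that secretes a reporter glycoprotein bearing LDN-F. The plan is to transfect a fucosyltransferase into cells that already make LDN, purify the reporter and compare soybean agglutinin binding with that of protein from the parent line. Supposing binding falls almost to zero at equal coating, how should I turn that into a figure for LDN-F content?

Most people would take the percentage of signal lost as the percentage converted. That assumes the GalNAc is still there and merely masked by fucose, which this lectin cannot tell you.

In transiently engineered Nicotiana benthamiana, a fucosyltransferase construct can eliminate binding while making limited LDN-F and substantial fucosylated terminal GlcNAc. That outcome is known from plants, so in CHO cells treat it as a risk to check.

Blot with an anti-LDN-F antibody such as 290-2E6 to see whether the motif is present. Next, release glycans from both lines' reporters and label them with anthranilic acid. Acquire negative-ion MALDI-TOF spectra before and after digesting with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together. Calculate the LDN-F mass for your own glycan cores, which differ from plant ones, and look for a resistant species 203 Da lighter.

Keep your enzyme if LDN-F dominates and that species is absent. If it is abundant, report mixed products, or try schistosome FucTD or FucTE, which work well in the plant system, and repeat the spectra.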